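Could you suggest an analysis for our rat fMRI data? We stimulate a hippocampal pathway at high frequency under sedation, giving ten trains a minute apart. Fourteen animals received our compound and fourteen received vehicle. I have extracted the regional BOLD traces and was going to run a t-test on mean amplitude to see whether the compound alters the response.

Label each session by whether its first hippocampal response is brief or prolonged, then test the compound within those classes. Expect about seven rats per class in each arm. A prolonged response probably signals afterdischarges and goes with larger hippocampal responses even in late trains. An uneven mix could therefore create or conceal an effect in your t-test, even without train one.

Have a colleague mask the treatments. Scale the traces to their initial baselines, preserve slow components, and place the cutoff in the gap between clusters of recovery times. If there is just one pattern, keep the sessions together. Use the hippocampal label throughout the brain.

For each train, calculate 100 × (signal / baseline − 1) against the previous 12 seconds. Average trains five through ten per rat and region, fit amplitude ~ treatment × state, and do likewise for time to peak. Rerun without doubtful sessions.

Present class counts and your pooled test alongside this, since the compound might change which class a rat enters and so bias the within-class comparison. Support for this marker comes from small medetomidine groups, so record field potentials if possible.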